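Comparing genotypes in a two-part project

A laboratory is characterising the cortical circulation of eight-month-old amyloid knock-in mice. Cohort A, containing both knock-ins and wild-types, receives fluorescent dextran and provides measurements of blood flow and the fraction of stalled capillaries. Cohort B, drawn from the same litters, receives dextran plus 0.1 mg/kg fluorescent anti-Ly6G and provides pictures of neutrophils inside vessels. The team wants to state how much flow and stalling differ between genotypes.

The standard analysis compares group means directly, and it can mislead when the measured animals have anti-Ly6G in their blood. A dose too small to deplete neutrophils may still reduce their grip on the endothelium. Amyloid mice have many more stalls to relieve than wild-types, so their flow can rise while control flow stays put, shrinking the difference despite equal dosing. Support for this is limited and inconsistent across laboratories. Anyone measuring flow in labelled animals should check it by following both genotypes through the injection.

All the numbers in this project, however, come from cohort A, which received only dextran. The direct comparison is therefore sound.

For each mouse in that cohort, calculate mean flow and the percentage of capillaries containing a stationary shadow in the labelled plasma. Compare genotypes with the animal as the unit of analysis. Give the flow deficit as one minus the ratio of knock-in to wild-type flow, and give the stalling difference in percentage points, each with a confidence interval. Cohort B's pictures can accompany these results as illustrations.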